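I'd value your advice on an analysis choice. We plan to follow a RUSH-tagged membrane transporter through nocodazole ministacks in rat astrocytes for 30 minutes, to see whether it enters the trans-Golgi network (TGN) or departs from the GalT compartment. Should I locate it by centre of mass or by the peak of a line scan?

Both readouts compress blurred light into one position, so either can mistake two flanking pools for one. Timing matters more. In human ministacks, cargo can apparently stall at GalT, perhaps through such averaging, yet reach the TGN later. Labs' results differ, so check this risk in your astrocytes.

Use either readout, but chase for 60 minutes and see whether cargo passes GalT while substantial Golgi signal remains. Since you are asking about the route, add immuno-electron microscopy at 25 and 40 minutes. Do not conclude bypass from an early plateau.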